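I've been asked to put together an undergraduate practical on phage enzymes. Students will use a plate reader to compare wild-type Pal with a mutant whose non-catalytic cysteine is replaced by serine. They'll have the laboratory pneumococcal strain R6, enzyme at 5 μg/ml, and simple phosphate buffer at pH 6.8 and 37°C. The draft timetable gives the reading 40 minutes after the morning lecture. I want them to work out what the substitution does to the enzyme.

Forty minutes would teach them the wrong answer. My buffer has no reductant, and in that case this kind of Pal mutant does very little for an hour or longer before the turbidity plunges. The class would see wild type clear its wells and conclude that the cysteine is essential. Rehearsing with wild type alone wouldn't alert me, as it has no detectable lag at this dose.

So I need three hours of readings. Each group also needs wells without enzyme for the full run, because R6 gets less cloudy just sitting in buffer, and they must see the mutant fall well below that line.

I mustn't hand out only the final reading, either. At least one of these mutants kills about as well as wild type by then, and an endpoint would hide how much later it starts.

The worksheet will have them plot raw traces, correct for control decay, fit a Boltzmann sigmoid, and write lag and maximal rate in separate boxes. I'll move plate loading ahead of the lecture and leave the reader running through lunch.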